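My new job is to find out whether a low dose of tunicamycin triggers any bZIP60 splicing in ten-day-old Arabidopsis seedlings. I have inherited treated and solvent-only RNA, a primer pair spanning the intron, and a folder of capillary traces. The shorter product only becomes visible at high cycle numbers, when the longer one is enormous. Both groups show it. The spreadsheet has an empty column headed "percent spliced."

Before filling that column, I need to know what zero looks like. Unspliced bZIP60 can itself give a spliced-size PCR peak, probably owing to its double hairpin, so both groups might be showing only background. Genomic DNA has the same hairpins and no spliced molecules. I'll amplify several replicates beside the cDNA, at similar unspliced input with the same reagents and program, and load everything together.

The enormous peak also worries me. If it stops tracking template dilution wherever the small one is measurable, my denominator is too low and any percentage too high. Then I'll switch to copies. I'll dilute in vitro transcribed spliced RNA from about 1,000 copies down to 1, treat it like my samples, and interpolate within the linear range. Copies per microgram will be interpolated copies times cDNA dilution, divided by micrograms of RNA, minus the genomic background in those units.

My cutoff will be mean background plus three standard deviations. IRE1 double mutant cDNA should correct to roughly zero, and DTT-treated seedlings should pass easily. Only then will I compare tunicamycin with solvent.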